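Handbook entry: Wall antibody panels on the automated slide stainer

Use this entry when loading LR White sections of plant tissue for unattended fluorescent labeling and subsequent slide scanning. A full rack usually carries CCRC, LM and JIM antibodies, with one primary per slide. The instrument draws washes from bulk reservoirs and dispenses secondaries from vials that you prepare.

1. Supply LM and JIM slides with 100 mM NaCl in 10 mM potassium phosphate, pH 7.2, in both the wash reservoir and the anti-rat secondary vial. Sharing the 500 mM CCRC buffer can make their binding unreliable.
2. Leave CCRC slides at 500 mM, which suits these mouse antibodies.
3. If only rat antibodies scan faintly, run adjacent sections at both concentrations before replacing reagents, because salt sensitivity mimics secondary failure. Change nothing else.
4. Include positive and no-primary slides in each buffer, since evidence is limited and background may rise.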